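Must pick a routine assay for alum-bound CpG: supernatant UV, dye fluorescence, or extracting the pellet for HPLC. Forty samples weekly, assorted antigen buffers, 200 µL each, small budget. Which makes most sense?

Supernatant UV makes most sense, since it's nearly free and handles forty samples easily. Spin at about 10,000 g for five minutes, read at 260 nm with a 320 nm scatter correction, and calculate bound CpG by difference. A microvolume reader or 100 µL in a UV plate will do.

For each buffer, subtract the supernatant of a matched formulation without CpG, and run a no-alum control to confirm the input and catch precipitation. Buffers containing the detergent LDAO may precipitate CpG without visible haze, mimicking binding. This varies, so check that their spun controls match detergent-free CpG before calculating binding.

CpG can displace antigen, so watch A260/A280 for extra protein. Switch to a single-stranded DNA dye such as OliGreen when free CpG is below a few µg/mL or background absorbance dominates, using your own CpG in matched buffer as standards. Save pellet HPLC for degradation questions, because extraction is slow and often incomplete.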